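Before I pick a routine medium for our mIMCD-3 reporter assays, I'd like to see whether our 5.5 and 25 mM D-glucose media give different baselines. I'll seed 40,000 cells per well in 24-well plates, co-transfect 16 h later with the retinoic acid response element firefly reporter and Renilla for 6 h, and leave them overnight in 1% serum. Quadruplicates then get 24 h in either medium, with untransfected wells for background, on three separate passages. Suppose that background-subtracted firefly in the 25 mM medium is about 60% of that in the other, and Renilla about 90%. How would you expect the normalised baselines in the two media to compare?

Normalisation divides the firefly change by the Renilla change, giving 0.60/0.90, or about 0.67. If that proved misleading despite clean backgrounds and agreement across passages, the cause would have to be something that consistently accompanies the medium.

Renilla is one candidate, because its expression could respond to the medium as well as tracking cell number and transfection. However, transfection precedes the switch of medium, and Renilla differs by only 10%. Even if that entire change were an artefact, the corrected baseline would merely move from 67% to 60%. Erasing the difference would require a 40% loss of transfected cells masked by a 50% rise in Renilla per cell, which is unlikely after 24 h in an ordinary culture medium.

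Osmolarity is also invisible to these controls. The extra 19.5 mM glucose adds roughly 20 mOsm/kg to about 300, a rise of 6 to 7%. That is small for inner medullary collecting duct cells, which tolerate far larger increases, so it is unlikely to explain a fall of one third. Any contribution would also be a real property of the medium being chosen. A mannitol control would become relevant only for a later claim that glucose metabolism itself causes the change.

The normalised baseline in 25 mM glucose should be about two thirds of that in 5.5 mM, or roughly 33% lower. Equivalently, the 5.5 mM baseline is about 1.5 times as high. The comparison is suitable for choosing a routine medium, which should then be kept constant across assays, with 5.5 mM offering more baseline signal for measuring inhibition.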